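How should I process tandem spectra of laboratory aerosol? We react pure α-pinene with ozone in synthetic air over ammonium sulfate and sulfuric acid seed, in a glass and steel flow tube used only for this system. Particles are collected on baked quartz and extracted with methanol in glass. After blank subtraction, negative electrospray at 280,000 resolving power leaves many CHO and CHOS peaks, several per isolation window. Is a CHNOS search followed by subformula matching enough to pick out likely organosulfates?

Spectra like yours arise when ozone converts one hydrocarbon into many oxygenated products, some of which combine with each other or react with acidic sulfate. The mixture becomes crowded, but all its atoms come from what entered the tube. In your case those are C, H, N, O and S, so your search is enough.

The answer would change for material of unknown elemental makeup, such as an outdoor filter or a stream extract. Compounds of phosphorus, chlorine or fluorine could then merge with an apparent CHOS peak, and you would need to look for their losses before imposing subformulas. Your reagents and apparatus supply none of those elements, and you have already removed the background.

Start by recalibrating on familiar ions and on the carbon dioxide and water losses of your acids. Assign the precursors within CHNOS, taking the mass tolerance from your calibration errors. Where the signal allows, support sulfur assignments with the ³⁴S partner, 1.9958 Da higher in the survey scan.

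Next, assign the fragments and retain each precursor and fragment pair for which the precursor has enough of every atom. Look among these for hydrogen sulfate at m/z 96.9601 and for loss of SO₃, 79.9568 Da. Both are consistent with organosulfates, and hydrogen sulfate is the usual marker for aliphatic ones.

Then check how many parents each marker could have. If a window has just one sulfur-bearing precursor, that is the likely source. If it has several, report the marker for the group, or separate them by chromatography.

Finally, list the supported formulas as putative organosulfates. Each may comprise several isomers, and a weak precursor without a marker should remain undecided, since its fragments may be below detection.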